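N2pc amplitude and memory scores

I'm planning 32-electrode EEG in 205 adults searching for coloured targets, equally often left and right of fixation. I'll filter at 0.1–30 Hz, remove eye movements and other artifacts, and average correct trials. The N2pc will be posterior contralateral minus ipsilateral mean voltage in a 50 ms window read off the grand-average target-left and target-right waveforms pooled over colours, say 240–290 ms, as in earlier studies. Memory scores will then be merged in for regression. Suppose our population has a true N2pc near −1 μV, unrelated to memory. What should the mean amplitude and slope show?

If you ended up with a wrong answer despite clean recordings, I would look first at the window, because it is chosen from the same data that you measure. Picking the largest left–right separation can capture favourable noise and inflate the amplitude. However, assuming a between-person SD of roughly 1 μV, your grand-average standard error is about 0.07 μV. A true 1 μV component will dictate the window, leaving a bias of perhaps a few hundredths of a microvolt. Memory scores play no part in that choice, so it won't manufacture a slope.

The other step I would trace is small target-directed eye movements surviving cleaning, since balancing sides doesn't cancel them. Only a small fraction of their voltage reaches posterior electrodes, so the residue is probably around a tenth of a microvolt or less. It would also have to track memory to bias your regression.

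You should see a mean close to −1 μV, clearly different from zero, and a slope near zero. The standardised slope for a single memory score should fall within roughly ±0.14 in 95% of samples. Your window choice is reasonable for this purpose.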